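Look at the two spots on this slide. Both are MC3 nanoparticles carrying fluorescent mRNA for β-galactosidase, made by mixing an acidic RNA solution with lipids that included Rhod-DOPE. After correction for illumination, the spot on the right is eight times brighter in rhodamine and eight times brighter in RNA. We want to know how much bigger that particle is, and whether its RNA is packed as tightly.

A quick answer would make it 2.8 times wider and about a third as concentrated, and both figures would be wrong. They assume that the dye stays on the surface. Premixed Rhod-DOPE instead follows volume, probably because its negative charge carries it inward with cationic MC3. So take the cube root of eight. The particle is twice as wide and equally packed.

That explanation remains an inference, so check your own particles by plotting log brightness against log independently measured radius. Expect a slope of three. If you want area, label the PEG-lipid and expect two.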